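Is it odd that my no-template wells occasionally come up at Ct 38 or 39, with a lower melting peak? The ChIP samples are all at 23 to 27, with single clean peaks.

No, that's common. A signal at Ct 38 or 39 with a lower melting peak is almost certainly primer-dimer, which forms most readily when there's no template to compete with it. Your samples come up at least 11 cycles earlier, roughly a 2,000-fold difference, and have clean peaks, so you can use the data as they are.

Keep running the controls, and check that your IgG or no-antibody wells melt correctly, since dimer can inflate those weak signals. I'd only replace the water and primer dilutions if the blanks start showing your product's melting peak or creep into the low 30s.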